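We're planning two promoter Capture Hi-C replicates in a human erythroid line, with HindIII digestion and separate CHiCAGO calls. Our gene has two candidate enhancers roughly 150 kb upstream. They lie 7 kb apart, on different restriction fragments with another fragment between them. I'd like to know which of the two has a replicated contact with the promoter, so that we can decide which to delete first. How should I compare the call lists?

Use exact matching, and ask separately whether each enhancer's fragment is called with your promoter in both replicates.

That rule causes trouble when people want an overall reproducibility figure or a broad loop catalogue. Peaks often recur on nearby fragments, and only around 20% of CHiCAGO calls repeat exactly. For such work I would try a tolerance starting at 20 kb and, since labs' results differ, have you check it against shuffled calls.

Your candidates, though, are 7 kb apart. A 20 kb window would let a call on the first enhancer be confirmed by a call on the second, erasing the distinction you want. That holds whether nearby calls generally reflect one displaced loop or separate contacts. You need evidence at the fragment level.

1. Locate the promoter bait and both enhancers on the restriction map used for calling, and note their fragment IDs.
2. Confirm that the bait is well covered in each library and that reads can map uniquely to both enhancer fragments.
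3. Run CHiCAGO with the same settings and threshold on each replicate.
4. Join the two outputs on bait ID and other-end ID, and look up your two pairs. Credit a call on the intervening fragment to neither enhancer.
5. Plot read counts and scores across the region for each replicate, so you can see whether one candidate stands out or both sit near the threshold.
6. Report each enhancer as called in both replicates, one or neither. A missing call does not establish that there is no contact.

If both fragments replicate, neither does, or the signal swaps between them, the contact data give you no order of priority, so plan to delete each separately. If just one is called twice and stands out in both profiles, delete that enhancer first.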